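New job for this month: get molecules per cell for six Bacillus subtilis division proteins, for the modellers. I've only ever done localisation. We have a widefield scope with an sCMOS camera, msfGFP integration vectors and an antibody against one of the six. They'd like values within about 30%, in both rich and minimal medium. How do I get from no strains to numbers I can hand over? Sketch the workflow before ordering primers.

I would image native-locus fusions against a counting standard and validate with your antibody. A month is tight, so start with that protein.

1. Design each fusion as the sole copy, with a flexible linker, preserving operon expression. Follow published functional orientations, usually N-terminal for FtsL, DivIB, DivIC and PBP2B. FtsZ tolerates tags poorly, so plan on blotting or mass spectrometry.
2. Request standards now, ideally msfGFP nanocages of known subunit number to express in Bacillus.
3. Sequence the strains and compare growth, length and localisation in both media.
4. Image live cells at OD600 0.2 to 0.3 on agarose pads, with identical settings. Use CH as your rich medium if possible, since LB fluoresces strongly. Collect 300 cells on each of three days, including untagged controls and a red membrane stain to separate chains.
5. Correct for camera offset, uneven illumination and autofluorescence, then divide whole-cell intensity by intensity per GFP. Estimate immature GFP from the signal rise after chloramphenicol.
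6. Blot tagged and wild-type lysates to check abundance and cleavage, adding a purified antigen series for an independent count. Even a native-locus tag can lower abundance by more than your 30% margin. Yours may be unaffected, so compare the other fusions with wild type by mass spectrometry and divide each imaging count by its own tagged-to-wild-type ratio.
7. Report copies, cell volume, doubling time and uncertainty.

Reaching 30% is realistic for abundant proteins. For dim or nonfunctional fusions, use targeted mass spectrometry with heavy peptides on wild type.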